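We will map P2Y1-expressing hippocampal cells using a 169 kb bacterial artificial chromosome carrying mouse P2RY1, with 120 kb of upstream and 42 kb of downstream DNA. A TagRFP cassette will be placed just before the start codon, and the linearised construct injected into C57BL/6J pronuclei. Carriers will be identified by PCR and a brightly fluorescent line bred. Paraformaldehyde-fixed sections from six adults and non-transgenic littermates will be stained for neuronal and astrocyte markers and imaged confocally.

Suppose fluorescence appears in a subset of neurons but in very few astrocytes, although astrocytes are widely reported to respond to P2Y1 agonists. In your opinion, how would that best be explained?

My first thought is that the reporter and the agonist measure different things. TagRFP reflects promoter activity and must accumulate to be visible, whereas a few Gq-coupled receptors can trigger a large, amplified calcium response that spreads to neighboring astrocytes.

Could the insertion site be dictating the pattern? It would have to silence astrocytes selectively while sparing particular neurons. That is a serious concern with short promoters, but 120 kb upstream and 42 kb downstream should supply most regulatory elements and buffer the surrounding chromatin. With an intact construct, I would expect position to affect brightness more than cell identity, so I rank this low, although a second founder line would check it.

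Detection seems the larger issue. Fixation can dim TagRFP, and a small amount spread through fine astrocytic processes could easily sink into the background seen in littermates.

My best explanation is that the pattern is broadly real: a subset of neurons transcribes P2ry1 strongly, while most resting adult astrocytes express it at levels sufficient for signaling but too low for visible fluorescence. Responses reported in cultured, young or reactive astrocytes may also reflect higher expression. I would not call the dark astrocytes receptor-negative, and would confirm with anti-TagRFP staining and P2ry1 in situ hybridization.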